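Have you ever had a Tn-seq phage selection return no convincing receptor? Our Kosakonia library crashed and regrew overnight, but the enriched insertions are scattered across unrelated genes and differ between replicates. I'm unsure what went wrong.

This pattern usually means that spontaneous resistant mutants took over, carrying unrelated insertions with them. Sequence a few survivors per replicate, looking for shared mutated genes, which may reveal the receptor anyway.

- Overnight regrowth favours chance winners. Repeat at an MOI of about 10, sampling just after the crash and two hours later, alongside an uninfected control. Wash the cells to reduce DNA from lysed ones.
- Receptor insertions may be scarce or missing. Check input coverage of LPS, capsule and outer membrane genes, and use at least 100 cells per mutant.
- The receptor may be essential or redundant, so no single insertion protects. If coverage is good and early sampling fails, rely on the spontaneous mutants, confirming by complementation, or try CRISPRi for essential candidates.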